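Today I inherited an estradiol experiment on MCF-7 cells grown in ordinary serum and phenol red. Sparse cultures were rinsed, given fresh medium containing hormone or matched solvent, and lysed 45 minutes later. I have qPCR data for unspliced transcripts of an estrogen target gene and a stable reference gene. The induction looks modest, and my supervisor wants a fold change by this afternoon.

I would worry about a weak response if these cells had spent days in the same medium, where their secretions can suppress estradiol-stimulated growth. That would call for sparse plating and full daily changes. These cultures, though, were rinsed and spent only 45 minutes in fresh medium, so that buildup had no time to occur.

I will analyze them normally. After checking amplification efficiencies, I will subtract reference Ct from target Ct, subtract the vehicle difference from the treated difference, and report 2^(−ΔΔCt) with its uncertainty across biological replicates.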